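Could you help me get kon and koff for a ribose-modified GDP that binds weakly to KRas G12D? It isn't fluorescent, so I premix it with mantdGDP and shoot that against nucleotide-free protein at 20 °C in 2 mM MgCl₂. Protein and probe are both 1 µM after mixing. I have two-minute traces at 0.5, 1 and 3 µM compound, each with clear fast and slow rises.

Record one more two-minute trace from that preparation, leaving out your compound. KRas can generate its own slow rise, consistent with 20–30% converting slowly from a non-binding state. Crediting that amplitude to your compound could nearly double its apparent on-rate. This is a calculated bias and the state is only inferred, so let your control decide.

1. Fit the control to one-step binding by numerical integration, looking for a rise beyond the ordinary equimolar tail.
2. Model R + M ⇌ RM and R + C ⇌ RC for protein R, probe M and compound C. If the extra rise exists, add non-binding protein through N ⇌ R, with forward rate ka and reverse rate kb.
3. Begin at equilibrium, with competent fraction ka/(ka + kb). Start that fraction at 0.75 and both on-rates at 5 µM⁻¹ s⁻¹, and fix the probe's off-rate at 10⁻⁴ s⁻¹.
4. Fit all four traces to offset + scale × [RM], requiring one set of constants to describe them all.

Should conversion and replacement run at similar speeds, verify koff by chasing prebound compound with saturating probe.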